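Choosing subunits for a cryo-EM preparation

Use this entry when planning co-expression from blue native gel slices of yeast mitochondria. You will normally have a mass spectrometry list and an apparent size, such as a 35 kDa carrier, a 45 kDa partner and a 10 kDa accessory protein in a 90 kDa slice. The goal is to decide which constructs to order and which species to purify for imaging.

The customary choice is whichever set adds up to the slice's size, but that can send you after the wrong particle. A disordered accessory protein may lift its complex far above the slice while entering it independently as oligomers. Before committing, do the following at small scale.

1. Purify each protein and run serial dilutions on native and SDS gels, because a ladder confined to the native gel suggests self-assembly.
2. Run cold, composition-checked candidate complexes alongside the extract. This matters most, because commercial markers cannot tell you where they migrate.
3. Add membrane standards to extract, or reproduce its detergent and lipid, before eliminating any. A small carrier's apparent mass can roughly double while it remains monomeric.
4. Blot complete lanes for each subunit, since the full assembly may lie higher.
5. Confirm binding by co-immunoprecipitation in deletion and rescued strains, because position alone proves no contact. Measure expression, as excess protein may oligomerize.
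6. Order constructs for the species supported by both migration and binding. Results elsewhere are inconsistent, so verify any borrowed band position on our gels.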